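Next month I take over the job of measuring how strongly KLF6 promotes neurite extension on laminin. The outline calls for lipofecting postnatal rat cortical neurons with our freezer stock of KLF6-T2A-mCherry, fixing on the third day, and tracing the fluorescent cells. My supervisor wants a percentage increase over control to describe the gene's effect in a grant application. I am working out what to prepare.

The percentage is supposed to describe KLF6, and the freezer plasmid would understate it. Untagged KLF6 gives these neurons around a third more length, while the linked version gives less and may seem to give nothing. My working expectation is that most of the increase would vanish, though there's little evidence on the exact share. I certainly can't use it as a correction factor.

Could I rely on the cells being nicely red? No, because that doesn't show full KLF6 activity. It isn't even known whether the shortfall lies in the amount of protein or in how well it works.

So I need three preps: untagged wildtype KLF6 under CMV, EBFP in the same backbone, and EGFP as the marker. Each transfection will be one fifth marker and four fifths KLF6 or EBFP, with equal total DNA. I'll book day 7 pups, since the effect is clear then and not at day 3, and order antibody to confirm elevated KLF6 in marked cells. The grant figure will come from untagged KLF6 against EBFP.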